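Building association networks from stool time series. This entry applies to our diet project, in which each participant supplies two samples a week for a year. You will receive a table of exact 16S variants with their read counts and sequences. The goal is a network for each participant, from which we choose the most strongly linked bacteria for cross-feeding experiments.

Tightly linked variants arise both from gene copies within one cell and from separate organisms that flourish together.

1. Shortlist correlated pairs without judging their ratios, because partners can hold steady while copies drift as strains change.
2. Classify both sequences and search whole genomes, which can reveal differing copies.
3. Combine tightly covarying nodes that match separate loci of one genome exactly, since their link may be spurious.
4. Retain pairs matching different taxa and cross-matching poorly, since merging would erase possible cross-feeders.
5. Flag other close pairs as undecided, because references are incomplete.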